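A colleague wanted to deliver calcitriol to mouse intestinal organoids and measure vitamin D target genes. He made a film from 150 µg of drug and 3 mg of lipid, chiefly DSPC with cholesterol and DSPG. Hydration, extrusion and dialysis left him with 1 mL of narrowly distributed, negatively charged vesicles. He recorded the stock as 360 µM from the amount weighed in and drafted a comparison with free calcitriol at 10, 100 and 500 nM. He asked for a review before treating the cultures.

The comparison should wait, because the stock is probably nearer 7 µM. Although calcitriol is lipophilic, cholesterol-containing DSPC vesicles carry only about 2% of it through this procedure. His three doses would be roughly 0.2, 2 and 10 nM, and he could wrongly conclude that liposomes weaken the drug. A narrow size distribution and the expected charge occur with good and poor loading alike.

The most useful correction is to remake the batch with unsaturated DOPC in place of DSPC, unless he needs rigid vesicles. That should lift retention to about 60% with little effect on size or zeta potential. Making the particles cationic with DPTAP would leave the loss as it is.

For planning, he should multiply 2.4 by the micrograms added and the fraction retained, then divide by the final millilitres to obtain µM. DOPC gives about 215 µM. His 500 nM dose would then occupy about 0.2% of the medium, against 7% with the present stock, and bring a thirtieth as much lipid. He should confirm that the organoids tolerate the chosen volume and lipid level.

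He then needs reversed-phase measurements of calcitriol and lipid in aliquots taken before extrusion and after dialysis. Dividing the later drug concentration by the earlier one, adjusting for volume change and multiplying by 100 gives the loading efficiency. Drug recovery far below lipid recovery indicates poor loading, while equal losses point to missing vesicles.

Doses must follow the assay of each preparation. A blanket fiftyfold correction is unsafe, because the scatter among poorly loaded batches can equal their average. The expected percentages also have a narrow evidence base and may not hold at other lipid compositions, drug ratios or purification conditions. Finally, he should keep the free drug arm, add empty vesicles at each batch's lipid dose, and measure content again after storage.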